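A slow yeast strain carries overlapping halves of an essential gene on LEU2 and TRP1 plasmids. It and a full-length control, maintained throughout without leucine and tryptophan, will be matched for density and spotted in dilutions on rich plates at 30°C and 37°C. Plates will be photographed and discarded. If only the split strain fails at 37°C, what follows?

Unequal loading is the obvious worry, but the densities are matched.

Rich medium might also give pause, since growth under a handicap favours cells that escape it. In such strains a nonselective overnight can bring back full-length protein, probably through recombination, and make later assays look too normal. That requires the escaped cells to be propagated into the material tested. Here the inoculum comes straight from double selection, and nothing is grown on from the spots.

Rich plates are therefore suitable for this endpoint test. Spot the dilutions as usual and compare each strain across the two temperatures. The stated result would show that the split protein supports growth at 30°C but is inadequate at 37°C.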